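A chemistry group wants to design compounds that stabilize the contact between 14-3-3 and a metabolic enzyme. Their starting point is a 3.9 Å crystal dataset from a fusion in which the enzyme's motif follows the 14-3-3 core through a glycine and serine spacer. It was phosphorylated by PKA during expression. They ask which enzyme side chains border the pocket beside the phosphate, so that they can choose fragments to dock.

First count residues along the density from the donor subunit's C-terminal tryptophan, possibly a symmetry mate's, to the phosphate. PKA may phosphorylate a spacer serine preceding the motif's arginines. Reversed, that segment also presents arginines before a phosphate, so coarse groove density cannot distinguish it. Connectivity can, because n residues span at most about 3.5 × n Å. A continuous path too short for the intended site therefore implicates the spacer, changing every pocket neighbor. Refine feasible candidates in both directions before docking. Reversal is thinly documented, so check with a spacer lacking serine and threonine.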